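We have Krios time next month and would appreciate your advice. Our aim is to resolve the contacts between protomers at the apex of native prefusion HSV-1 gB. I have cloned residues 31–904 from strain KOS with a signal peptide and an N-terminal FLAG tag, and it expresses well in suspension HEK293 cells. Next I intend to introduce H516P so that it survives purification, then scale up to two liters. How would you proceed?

Skip the mutagenesis and scale up your existing clone. The closed apex depends on straight central helices, as the postfusion form does, so H516P would trap the primed intermediate and open the very contacts you want. Solubilized in DDM/CHS at pH 8, wild type should remain about 80% closed. Treat that as provisional, and subclassify in 3D, counting each state and refining the particles with straight helices and sealed tops. Should you need uniform closure, add only S392C/A527C, and check it against wild type because it deforms the 392 loop.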